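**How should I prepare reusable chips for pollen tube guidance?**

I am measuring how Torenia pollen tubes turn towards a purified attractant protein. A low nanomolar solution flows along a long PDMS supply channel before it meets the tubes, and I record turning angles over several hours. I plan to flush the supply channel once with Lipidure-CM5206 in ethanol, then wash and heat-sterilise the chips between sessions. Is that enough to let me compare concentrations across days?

**Accepted answer**

Keep the polymer, but apply it from mostly chloroform. With straight ethanol you may get essentially no blocking on PDMS, so your pollen tubes could see less attractant than you loaded.

For a small batch, use 36 mg Lipidure, 0.5 mL absolute ethanol and 4.5 mL chloroform (0.5 wt%). Pass it through the already bonded supply channel with a glass syringe and PTFE line, inside a fume hood. Practise with brief contact on a reject chip, because it will swell and may peel. That swelling is also the likely reason the coating takes hold and survives several rounds of ethanol and heat.

Let the chip shrink back and stop losing weight before you sterilise it, rinse it and add pollen.

Nobody can promise a particular improvement, as the evidence is slim. To check yours, run 0.2 mg/mL FITC-BSA through coated and bare channels for three hours, rinse, and image at matching confocal settings. The ratio (coated − background)/(bare − background) should be well below one. Recheck after cleaning, and measure how much of your actual attractant emerges.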